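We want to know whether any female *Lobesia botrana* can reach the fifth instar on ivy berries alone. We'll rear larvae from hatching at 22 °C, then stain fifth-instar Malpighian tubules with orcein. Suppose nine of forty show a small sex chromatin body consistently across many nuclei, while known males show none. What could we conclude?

You're using a marker whose visibility can shift during growth, which makes blanks ambiguous. In females of your species, the W body is plain in third instars but tiny or absent in large fifth-instar nuclei. Some of your thirty-one negatives could well be female, and a sex ratio would require the gonads or younger larvae.

However, overlooked females mislead only when the conclusion depends on the negatives. You ask whether any female gets that far. A consistent body identifies a female even when it is small, and finding more could only strengthen the answer. Go ahead as planned: that result would show that females can reach the fifth instar on ivy.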